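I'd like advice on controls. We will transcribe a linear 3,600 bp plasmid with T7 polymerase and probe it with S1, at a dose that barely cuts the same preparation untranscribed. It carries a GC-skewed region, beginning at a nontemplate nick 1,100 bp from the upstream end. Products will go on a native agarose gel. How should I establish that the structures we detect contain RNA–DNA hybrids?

Most people would worry about S1 cutting opposite the nick itself, but your choice of dose covers that. I'm more interested in the loose end that the nick creates. Proving a cause by removing it works only when the effect is reversible, and a strand that has come loose and found other base pairs may not return.

The customary control would be to add RNase H and expect S1 sensitivity to vanish. Here the displaced strand often folds back on itself, probably as hairpins, leaving the RNA as the template's only cover. Cleavage would rise, and you might decide that you never had hybrids.

Use an S9.6 antibody supershift, and its loss after RNase H, as your evidence for hybrids. In the S1 experiment, expect RNase H to expose a single-stranded gap of about 100–200 nucleotides, where the molecule will break. Run nicked and unnicked DNA, transcribed and untranscribed, with neither enzyme, each alone, and both added together. S1 alone should mainly clear the slowly migrating R-loop smear. With both enzymes, the nicked, transcribed sample should give a sharp 1,100 bp fragment ending at the nick and a downstream smear around 2,300–2,400 bp, while much of the DNA stays full length.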